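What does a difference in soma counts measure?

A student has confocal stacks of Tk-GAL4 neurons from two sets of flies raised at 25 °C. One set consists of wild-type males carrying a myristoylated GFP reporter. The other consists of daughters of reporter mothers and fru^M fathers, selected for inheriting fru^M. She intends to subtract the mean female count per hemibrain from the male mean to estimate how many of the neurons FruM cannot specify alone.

The mothers supplied a wild-type fru allele, and opposite that allele fru^M specifies these neurons incompletely. Let M, H and D be mean counts in males, fru^M/+ females and fru^M/fru^4-40 females. Her subtraction contains two terms:

M − H = (M − D) + (D − H).

The first addresses her question and should be near zero. The second reflects the partner allele, although FruM-producing copy number is unchanged. She must therefore breed fru^M/fru^4-40 females and report both terms separately. Labeling must avoid fru^FLP, since that hypomorphic partner measures neither H nor D.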